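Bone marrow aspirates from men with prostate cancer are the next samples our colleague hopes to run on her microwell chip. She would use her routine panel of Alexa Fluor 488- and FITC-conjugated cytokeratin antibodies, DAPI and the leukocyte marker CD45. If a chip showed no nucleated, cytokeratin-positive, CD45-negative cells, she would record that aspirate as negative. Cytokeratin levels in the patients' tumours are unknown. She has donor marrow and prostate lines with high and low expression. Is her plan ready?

She first needs to show that her stain finds weakly expressing cells. With low-cytokeratin lung cancer lines spiked into blood, directly conjugated cocktails miss around ninety percent on microwell chips. Indirect staining, in which a fluorescent secondary detects unlabelled primaries, finds about half to three-quarters. Those figures are not established for patient marrow, but a comparable shortfall would turn some positive aspirates negative.

Have her tag the lowest-expressing prostate line and a high-expressing one with a fixable tracker dye in an unused channel. She should add known numbers of each to separate portions of donor marrow leukocytes and stain paired aliquots directly and indirectly. Unspiked and no-primary samples set the cutoffs. An anti-mouse IgG1 secondary needs a CD45 antibody it will not bind, such as the IgG2a clone 5B1.

She should count tagged cells, then the share scoring cytokeratin-positive. Heavy cell loss needs fixing first, as does poor staining of the high line. After that, the low line decides. Two poor scores mean trying a further marker and retesting, while two similarly good scores justify her routine panel. If the direct score is much lower, she should stain the aspirates indirectly.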